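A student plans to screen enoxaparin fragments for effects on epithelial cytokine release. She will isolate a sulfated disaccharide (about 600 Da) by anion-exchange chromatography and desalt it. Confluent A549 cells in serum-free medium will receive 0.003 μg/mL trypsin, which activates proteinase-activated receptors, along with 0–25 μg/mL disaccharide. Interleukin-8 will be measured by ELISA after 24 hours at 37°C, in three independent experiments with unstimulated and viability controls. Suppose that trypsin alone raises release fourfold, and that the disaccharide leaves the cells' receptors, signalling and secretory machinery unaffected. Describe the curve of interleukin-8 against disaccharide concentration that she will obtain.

Since the cells themselves are unaffected, any slope would have to come from another difference between the treated wells and those given trypsin alone.

The first candidate is the amount of active trypsin. You add the same dose everywhere, but that only cancels if the sugar leaves the enzyme alone. Trypsin is at about 0.13 nM and the disaccharide reaches about 40 μM, so there is ample sugar to bind it. What matters, though, is affinity. To lower the curve appreciably, the sugar would need a dissociation constant of roughly 100 μM or tighter, and binding would also have to obstruct receptor cleavage. Long heparin chains bind proteins through many charge contacts, whereas a disaccharide offers very few, and physiological salt screens them. Trypsin's specificity pocket also favours positively charged groups, and serum-free medium supplies no antithrombin. Neutralisation is therefore unlikely.

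The second difference is material carried over from chromatography, which the zero-dose wells lack. After desalting, this should be small. Even if sodium chloride remained at the same mass as the sugar, the top dose would add only about 0.4 mM to a medium already containing well over 100 mM.

The third is that your ELISA standards contain no disaccharide, while interleukin-8 is a heparin-binding protein. Useful binding requires considerably longer chains, however, so two sugar units should neither compete with the antibodies nor strip much chemokine from the cell surface.

You should expect an essentially flat curve, with interleukin-8 staying at about four times the unstimulated level from 0 to 25 μg/mL. Every dose should read close to 100% of trypsin alone, within ordinary scatter, and viability should be unchanged.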